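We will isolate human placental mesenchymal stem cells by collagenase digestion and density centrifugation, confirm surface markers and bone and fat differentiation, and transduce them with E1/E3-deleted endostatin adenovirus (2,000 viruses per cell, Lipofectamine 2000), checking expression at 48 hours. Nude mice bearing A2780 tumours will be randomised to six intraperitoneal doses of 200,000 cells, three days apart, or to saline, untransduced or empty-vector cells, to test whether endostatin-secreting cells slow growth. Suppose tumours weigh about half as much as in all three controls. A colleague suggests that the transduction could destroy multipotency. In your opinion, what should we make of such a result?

The colleague's concern would matter if the treatment depended on the cells forming bone or fat. Here they are delivery vehicles, which need only survive for a few days between doses and secrete endostatin. Expression is checked at 48 hours, and fresh cells are given every three days. An E1/E3-deleted vector does not replicate in these cells and rarely integrates, so wholesale loss of multipotency is not especially likely anyway.

Could transduction alter the cells in some other way that suppresses tumours? The empty-vector cells, given the same virus dose and Lipofectamine, would share that change, yet their tumours are as heavy as those in the saline and untransduced groups. The halving appears only when the endostatin gene is present. Repeating the differentiation assays after transduction would support describing the cells as still multipotent, but neither outcome would alter this comparison.

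Provided the difference is clear against mouse-to-mouse variation, the result means that endostatin-secreting placental cells slow A2780 tumour growth in nude mice, and that the effect is attributable to the endostatin transgene.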